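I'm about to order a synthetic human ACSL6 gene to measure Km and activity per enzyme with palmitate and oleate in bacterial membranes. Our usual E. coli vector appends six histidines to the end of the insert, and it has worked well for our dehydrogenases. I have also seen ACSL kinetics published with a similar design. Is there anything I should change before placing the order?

Yes, put the histidines at the front. Order a start codon, His6, a short linker and the complete ACSL6 coding region, including its N-terminal membrane segment. Place a stop codon directly after the last native residue so that the vector adds nothing.

With ACSL6, even a small C-terminal tag can mean roughly an order of magnitude less activity per molecule than an N-terminal one. You would probably never notice, because enough activity remains to fit convincing curves. For the same reason, publication does not show that a design gives native kinetics, and your dehydrogenases say little about this enzyme.

Order an untagged copy as well. Express each separately, include empty vector, and quantify monomers and dimers with one ACSL6 antibody. Keeping conversion below 20%, fit (sample rate − empty-vector rate) / ACSL6 amount against each fatty acid's concentration. Trust the untagged enzyme if the two disagree.

Experience differs between labs, and the loss may depend on the tag and isoform. Run your usual design in parallel to see whether it applies to yours.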